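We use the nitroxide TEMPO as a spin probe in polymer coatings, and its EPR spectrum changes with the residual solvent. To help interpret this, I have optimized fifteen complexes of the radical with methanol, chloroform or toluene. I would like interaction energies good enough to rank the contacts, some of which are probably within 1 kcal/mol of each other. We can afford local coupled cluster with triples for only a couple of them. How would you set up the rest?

I would use HFLD, which adds London dispersion from local coupled-cluster theory to a Hartree–Fock interaction energy. Its dispersion step needs a restricted determinant, which makes it tempting to take every energy from that determinant. The reference energy is a separate choice, however, and unrestricted Hartree–Fock (UHF) is the better default. It tends to be more accurate for hydrated aromatic radical cations and about equally good on average elsewhere, so the gain for nitroxides may be small. Poor unrestricted MP2 results are no reason to avoid it.

1. Run UHF on every complex and on its fragments in the full basis of the complex. Calculate ΔE_ref = E_UHF(complex) − E_UHF(TEMPO) − E_UHF(solvent).
2. Compute the HFLD dispersion with quasi-restricted orbitals (QROs) derived from UHF, and form ΔE_int = ΔE_ref + E_disp. Make sure ΔE_ref contains the UHF energies and not the QRO energies.
3. Read ⟨S²⟩ for each complex and its radical fragment. A pure doublet gives 0.75. If you find strong contamination, also calculate totals with QRO and restricted open-shell (ROHF) reference energies, which may then be better. A deviation of about 0.2 is a warning, though it is not a calibrated cutoff.
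4. Check a representative complex against DLPNO-CCSD(T), choosing one where the references disagree if there is one.
5. Examine the local energy decomposition of that result. A large nondispersive term means you should use the full method. When correlation drives charge transfer, HFLD can underbind by several kcal/mol with any reference.

Because your contacts are close in energy, use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Watch for failed virtual orbital localization in the toluene complexes, and do not extrapolate the pair natural orbital space. Cheaper settings could blur the ranking you want.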